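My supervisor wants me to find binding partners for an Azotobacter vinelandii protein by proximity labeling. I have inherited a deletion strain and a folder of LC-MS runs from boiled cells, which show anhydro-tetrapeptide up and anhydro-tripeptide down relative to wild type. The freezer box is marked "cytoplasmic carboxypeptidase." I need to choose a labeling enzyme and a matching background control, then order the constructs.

Both choices depend on which side of the inner membrane this protein works, so what supports that label? Apparently only two peaks do. Those molecules come from wall breakdown, and a wall made without a periplasmic L,D-transpeptidase would also release more tetrapeptide and less tripeptide. Boiled cells can't tell me the compartment either. I could end up comparing a periplasmic bait with a cytoplasmic control and calling ordinary periplasmic residents its partners.

I'll start with the folder. If the box is right, Mpl should be using untrimmed peptide, giving plenty of UDP-MurNAc-tetrapeptide and less UDP-MurNAc-pentapeptide. Finding none would favor a transpeptidase, although I don't know whether this organism's Mpl accepts tetrapeptide.

So I also need muramidase digests of both walls. Loss of 3-3 links and tripeptide stems would send me toward the periplasm. Meanwhile I'll knock out ampG in both strains and measure pellets and medium. If the anhydro-tetrapeptide gap closes without import, that supports the cytoplasm, and if it stays, the protein probably acts earlier.

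I'll order once those results agree with signal-peptide prediction and an intact, functional fluorescent fusion.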